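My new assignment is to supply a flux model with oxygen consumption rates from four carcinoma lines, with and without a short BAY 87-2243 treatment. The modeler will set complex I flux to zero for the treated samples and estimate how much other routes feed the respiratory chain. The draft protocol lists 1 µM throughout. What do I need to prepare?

That zero has to be real, or the model will credit leftover complex I activity to other routes. I can't assume one concentration delivers it everywhere. Between certain lines, the acute blocking dose of this drug differs about twentyfold, although for EVP 4593 it only doubles.

I'll titrate all four and take, for each, the smallest dose that abolishes maximal respiration under FCCP. A large number won't disqualify it, but slowed growth in matched complex I knockouts will. I'll send the modeler rates only from doses that block fully and spare those knockouts.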